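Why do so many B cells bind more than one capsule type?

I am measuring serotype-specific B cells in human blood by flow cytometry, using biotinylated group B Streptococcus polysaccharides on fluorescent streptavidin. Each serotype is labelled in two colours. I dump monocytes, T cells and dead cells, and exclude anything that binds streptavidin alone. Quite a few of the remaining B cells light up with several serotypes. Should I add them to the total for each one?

No, because many of them probably bind through something other than their antigen receptor. These capsules end in α2,3-linked sialic acid, which Siglec receptors recognise. Your dump channel keeps such cells because they are real B cells. Your streptavidin decoy misses them because they bind the sugar, and that same sugar is present in both colours.

The fix belongs in the staining. After surface markers and a wash, add unlabelled anti-Siglec-9 at 10 µg/mL. Timing is not established, but try 15–20 minutes on ice and then add the multimers without washing. Stain for 30 minutes on ice and wash.

Count a cell only if it carries both colours assigned to its serotype and no other probe colour. List the multi-serotype binders separately. Gating them away without blocking can cost you specific cells that also picked up other probes through Siglecs.

Support for this block is limited, so stain half of a sample without it. With blocking, the multi-serotype group should shrink while the single-serotype groups persist. Whatever cross-reactivity remains may be genuine.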